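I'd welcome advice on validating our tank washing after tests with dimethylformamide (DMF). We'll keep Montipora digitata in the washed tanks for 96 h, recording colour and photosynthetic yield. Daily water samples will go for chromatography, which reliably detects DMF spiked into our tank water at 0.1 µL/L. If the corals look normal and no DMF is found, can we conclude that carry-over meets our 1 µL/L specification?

You'd be arguing from negatives, which is risky when a signal needs something besides the thing sought. An injured rat may be capable of staying on a rotating rod, yet register nothing because it also has to cooperate. Coral appearance has that weakness, since DMF can cause ejection of digestive filaments at doses that leave colour and yield untouched.

Your chromatography, however, needs no response from the animal. It measures DMF itself, and picks up known additions at a tenth of your limit in the same water. There is no further biological step at which a real positive could drop out. So yes, that result would show that the tanks meet your specification, and you can go ahead with the validation unchanged.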